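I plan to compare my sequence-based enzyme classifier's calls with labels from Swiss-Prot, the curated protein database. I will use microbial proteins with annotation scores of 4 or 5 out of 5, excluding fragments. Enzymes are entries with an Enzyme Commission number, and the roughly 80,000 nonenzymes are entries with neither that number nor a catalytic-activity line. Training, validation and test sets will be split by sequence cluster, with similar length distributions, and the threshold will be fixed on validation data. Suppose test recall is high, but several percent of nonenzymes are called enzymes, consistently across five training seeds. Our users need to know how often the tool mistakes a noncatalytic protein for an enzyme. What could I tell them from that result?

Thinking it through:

Several percent of 80,000 would be a few thousand proteins if the test rate held throughout. Are those really noncatalytic? An enzyme enters this dataset through a positive annotation, whereas a nonenzyme enters because two annotations are missing. That second group can contain both true noncatalytic proteins and enzymes whose activity is unknown or recorded only in free text or other fields.

Does a score of 4 or 5 protect against that? The score measures how richly an entry is annotated. A protein can earn it through localisation, interactions and mutant phenotypes without anyone testing catalysis. Would the contamination be large enough to matter? If, for illustration, three percent of the negatives were enzymes and the classifier recognised ninety percent of them, it would show a 2.7 percent apparent false positive rate without miscalling one noncatalytic protein. That is the size of the result in question. Conversely, inactive enzyme relatives retain catalytic folds and could produce real errors, so I cannot assume that the classifier is right either.

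Could leakage, length or threshold tuning explain the result? Cluster splitting limits memorisation of close relatives, similar lengths remove an easy shortcut, and the threshold is fixed before testing. None worries me much. Does agreement across five seeds help? It shows that the rate is stable, but all five models share the same labels, so a hidden enzyme would be counted as an error every time.

I would tell users that the tool calls several percent of proteins lacking these enzyme annotations enzymes, and that this may overstate its error on truly noncatalytic proteins. I am confident that the benchmark cannot separate the two explanations, though unsure of their shares. Before quoting a mistake rate, have a random sample of the flagged test negatives reviewed against independent functional evidence and catalytic residues, classing each as enzyme, noncatalytic or unresolved. Then report a corrected range, with the unresolved cases counted first one way and then the other.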